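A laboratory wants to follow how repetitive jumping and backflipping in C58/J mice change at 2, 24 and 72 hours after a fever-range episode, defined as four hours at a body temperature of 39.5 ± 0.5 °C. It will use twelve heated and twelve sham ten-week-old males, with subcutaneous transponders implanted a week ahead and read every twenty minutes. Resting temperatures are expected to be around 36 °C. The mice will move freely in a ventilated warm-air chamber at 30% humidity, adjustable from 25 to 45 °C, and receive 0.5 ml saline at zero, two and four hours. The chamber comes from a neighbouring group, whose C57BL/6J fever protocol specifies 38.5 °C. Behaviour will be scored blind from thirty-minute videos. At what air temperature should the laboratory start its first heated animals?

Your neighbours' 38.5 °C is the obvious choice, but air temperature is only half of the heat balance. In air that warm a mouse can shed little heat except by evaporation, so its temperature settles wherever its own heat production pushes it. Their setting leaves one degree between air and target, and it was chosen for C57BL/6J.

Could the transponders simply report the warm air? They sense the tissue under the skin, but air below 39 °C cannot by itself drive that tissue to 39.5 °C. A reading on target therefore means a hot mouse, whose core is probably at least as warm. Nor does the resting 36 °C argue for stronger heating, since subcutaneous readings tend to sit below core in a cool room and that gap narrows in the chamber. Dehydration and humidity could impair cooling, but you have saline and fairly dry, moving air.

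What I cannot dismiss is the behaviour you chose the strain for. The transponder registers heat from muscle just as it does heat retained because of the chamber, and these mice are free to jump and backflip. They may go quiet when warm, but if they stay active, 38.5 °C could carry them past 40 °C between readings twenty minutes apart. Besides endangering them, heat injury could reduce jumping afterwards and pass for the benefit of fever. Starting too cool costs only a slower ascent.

Stepping upward protects your mice only if the first setting lies below the one they need. Taking a couple of degrees off the neighbours' figure feels cautious, but it assumes the strains differ by less than that, and nothing you have told me sets such a limit. I can argue for leaving plenty of room, but cannot work out how much.

Here I have to rely on what has been observed experimentally in the strain. C58/J mice overheat at 38.5 °C and can stay in fever range in air roughly five degrees cooler, even though they run cooler at rest. Whether the jumping explains this has not been shown. The figure has a limited basis and may shift with the chamber, so let two or three mice show you where their temperatures settle before you heat the rest.

Start them at 33 °C and read them every five minutes until stable. Raise the air by 0.5 °C only when they plateau below 39 °C, and count the four hours once they are in range. Turn it down as the hottest approaches 40 °C, and take out and cool any mouse that is distressed or reaches 40.5 °C.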